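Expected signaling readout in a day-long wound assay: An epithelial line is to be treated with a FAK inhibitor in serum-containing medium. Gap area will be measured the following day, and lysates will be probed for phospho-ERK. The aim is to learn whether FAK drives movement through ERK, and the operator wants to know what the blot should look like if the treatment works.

Judge the treatment by FAK phosphorylation at Y397, and allow for phospho-ERK going up. A working inhibitor need not weaken the ERK band. In subconfluent Caco-2 cells on collagen I in serum, 10 µM PF-573228 raises phospho-ERK within an hour and roughly doubles it by 24 hours, when pY397 is reduced. That dose also slows closure of confluent monolayers, so an open gap is no proof of ERK suppression.

Results vary between laboratories, and other systems show a fall or no change. With another line, inhibitor, dose or culture condition, treat the rise as a risk to check as follows.

1. Prepare cultures for lysis with the density, serum, wounding and drug dose of the migration assay.
2. Collect treated cultures at about one hour and at the endpoint, with a vehicle control at each time.
3. Blot pY397, total FAK, phospho-ERK and total ERK.
4. Divide each phosphorylated signal by its total, then divide by the same ratio for the time-matched vehicle. A value above 1 is an increase.
5. Read pY397 first. If it has not fallen, confirm inhibition before drawing anything from ERK.

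Once pY397 is down, act on the ERK pattern.

- If phospho-ERK is lower, the usual pathway prediction holds at the times sampled.
- If it is steady, ERK may be buffered, independent of FAK, or changing too little to detect at those times. Report that no change was detected.
- If it is higher, the drug is still inhibiting FAK. Relief of negative feedback and action on a second target are both possible causes. Keep the data, and run a dose series plus an unrelated FAK inhibitor or a knockdown before assigning the increase to FAK inhibition.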